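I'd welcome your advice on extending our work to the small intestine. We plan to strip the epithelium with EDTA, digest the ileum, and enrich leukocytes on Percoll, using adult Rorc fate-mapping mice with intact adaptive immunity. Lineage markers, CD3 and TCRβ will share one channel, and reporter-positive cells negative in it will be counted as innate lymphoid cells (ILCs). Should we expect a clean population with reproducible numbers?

It may well look clean and reproducible, but you are relying on a genetic label to select one population in a tissue where you haven't checked what else it selects. Labels often reach further than their descriptions, and the extra cells' contribution gets assigned to the intended ones. Certain supposedly salivary-gland-specific fly lines kill the whole larva when they drive a death gene, probably because they are also active in vital organs.

Your reporter is also on αβ T cells. Some lower CD3 and TCRβ together, and a shared channel makes dim cells harder to resolve. Any leakage would push your count upward, perhaps similarly in every mouse.

In colon, lung and spleen, apparent T cells can occupy roughly 40–80% of this gate, so CD5-positive cells must be excluded before it is called ILCs. For small intestine that remains a suspicion. Put CD5 in a channel by itself, with a fluorescence-minus-one control, and measure the positive fraction in each mouse. Sort both fractions and compare Trac and Trdc transcripts with αβ T cell, γδ T cell and non-T-cell controls. If the positives resemble T cells and the negatives don't, count only the negatives.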